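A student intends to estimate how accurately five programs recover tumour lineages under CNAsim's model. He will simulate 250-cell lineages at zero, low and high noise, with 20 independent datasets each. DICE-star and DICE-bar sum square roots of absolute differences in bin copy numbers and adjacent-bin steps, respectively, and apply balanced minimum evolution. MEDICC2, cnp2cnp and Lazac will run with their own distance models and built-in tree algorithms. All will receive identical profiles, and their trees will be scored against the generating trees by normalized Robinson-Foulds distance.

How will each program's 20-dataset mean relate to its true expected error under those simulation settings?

I start with what averaging benchmark scores relies on. A sample mean estimates an expectation when the observations are independent draws from the distribution of interest. Here each dataset is independently simulated, its generating tree is known, and the target is performance under that same simulator. The scores are also bounded between zero and one, so extreme values cannot make the mean badly behaved.

Robinson-Foulds distance was devised for comparing trees with the same labelled leaves, which these have, provided rooting and any added normal cell are handled consistently. The reconstruction methods inherit more from species phylogenetics, including reliance on distances that approximately add along branches. Overlapping copy number events and noisy boundaries can violate that. Would this bias the estimate? It could make a program inaccurate, but that inaccuracy is precisely what he is measuring. It enters the sample mean and the true expectation alike.

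I also wonder about the different tree algorithms. A gap between DICE and MEDICC2 could arise from the distance, the tree search or both, and the search's share could be appreciable. That would matter if he credited the gap to the distance measure, which would require a common tree builder. But he is estimating each complete program's error, and its built-in algorithm is part of that program. However large the algorithm's effect, it introduces no bias into this estimate.

I expect each program's 20-dataset mean to be an unbiased estimate of its true expected error at that noise level, falling above or below it through sampling variation. Its standard error is the between-dataset standard deviation divided by √20, and an approximate 95% interval is the mean plus or minus 2.09 standard errors. For illustration, a standard deviation of 0.03 would give about ±0.014. That conclusion applies to these programs as run under these CNAsim settings.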